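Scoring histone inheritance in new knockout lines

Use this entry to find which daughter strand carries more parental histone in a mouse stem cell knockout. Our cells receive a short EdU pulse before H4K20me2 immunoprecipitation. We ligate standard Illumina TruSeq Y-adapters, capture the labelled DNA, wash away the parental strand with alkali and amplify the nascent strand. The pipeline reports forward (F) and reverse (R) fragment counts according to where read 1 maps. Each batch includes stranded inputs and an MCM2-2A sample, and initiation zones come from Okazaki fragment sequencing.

The SCAR-seq score needs its sign reversed when the counted read represents the complement of the nascent strand. This is reported, on limited evidence, for IDT xGen UDI-UMI adapters, and it also follows from counting read 2 or sequencing the parental strand. Here we use standard TruSeq adapters, keep the nascent strand and count read 1. The read matches the new DNA, so the usual formula applies.

1. Count each strand in 1 kb windows and convert to counts per million. This puts libraries of different depths on a common scale.
2. Average each window with its 30 neighbours on either side. Single windows are noisy, whereas fork direction changes over much longer distances.
3. Subtract the matching strand of the input, and replace negative results with zero. This reduces strand imbalance that is unrelated to the histone mark.
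4. Remove windows in which both strands are below 0.3 counts per million, because ratios of very small numbers are unstable.
5. Calculate **(F − R)/(F + R)** and leave its sign alone. Positive values already mean more signal on the nascent forward strand, and reversing them would exchange leading and lagging.
6. Average the scores around initiation zones. Forks travel outwards from these zones, so negative values on the left with positive values on the right mean leading-strand bias. The opposite arrangement means lagging-strand bias.
7. Inspect the batch's MCM2-2A sample as usual. Its H4K20me2 should strongly favour the leading strand. A known bias can reveal accidentally exchanged files, which a flat wild-type profile cannot.
8. Report the favoured strand as a difference in relative occupancy. If you need to know whether histones were lost overall, add spike-in-normalised ChOR-seq, since the ratio contains no information about total amounts.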